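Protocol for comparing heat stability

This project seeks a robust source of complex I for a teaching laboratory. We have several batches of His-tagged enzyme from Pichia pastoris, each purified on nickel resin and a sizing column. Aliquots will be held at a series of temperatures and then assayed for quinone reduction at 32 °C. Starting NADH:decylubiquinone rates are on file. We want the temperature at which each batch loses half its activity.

All inactivation curves will be measured with deamino-NADH. This yeast also has alternative NADH dehydrogenase (NDH2) activity, and any that co-purifies would add its own heat response to an NADH curve. NDH2 can persist through both columns in Yarrowia. Whether it does so here is uncertain, so we will check every batch with parallel NADH wells, looking for piericidin-insensitive turnover that deamino-NADH does not support.

1. Each well will contain 0.5 µg/mL enzyme and 200 µM decylubiquinone in lipid-supplemented buffer, with or without 1 µM piericidin A.
2. We will add 200 µM deamino-NADH and fit the linear decrease in A340 minus A380.
3. Dividing the absolute slope per minute by 4.81 mM⁻¹ cm⁻¹, path length in cm and enzyme in mg/mL will give µmol/min/mg.
4. The midpoint will lie halfway between the unheated rate and the baseline from inhibited, unheated enzyme.

Rates at baseline will count as undetectable and will not be scaled to the remaining soluble enzyme, which would magnify background. No shared contamination correction will be applied, because carryover can differ between batches.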